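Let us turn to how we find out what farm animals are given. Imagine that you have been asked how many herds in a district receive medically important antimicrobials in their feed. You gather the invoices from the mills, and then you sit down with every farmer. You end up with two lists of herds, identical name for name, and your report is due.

Get the veterinarians' prescriptions and sales records before you call that number final. Premix sold at the clinic never passes through a mill, and farmers may not think to mention it, so identical lists can share the same omissions. You might be missing half the users, though evidence for that figure is slim and your district needs its own check. Match each prescription to a mill delivery, a clinic sale or no purchase, then count herds with any purchase or reported use. Without those records, say "at least," unless you know that mills are the sole suppliers.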